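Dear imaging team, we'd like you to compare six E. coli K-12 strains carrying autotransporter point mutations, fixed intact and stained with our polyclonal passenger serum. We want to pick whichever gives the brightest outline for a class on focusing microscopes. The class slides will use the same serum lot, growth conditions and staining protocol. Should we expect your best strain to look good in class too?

Thanks for the request. Variation between serum batches would be most people's concern, but you're using one lot. You are also comparing mutants through a probe, and probes under-report molecules whose sites are obstructed. Mouse TMC1 labels poorly with biotin even at the cell surface, probably because its lysines are inaccessible. One substitution can likewise darken an exported passenger that blots normally, apparently through a changed fold, so calling any strain export-defective would take an independent test.

That may happen among your six, but brightness with this serum is itself what you want. A dark strain makes a poor slide whatever the reason. Expect a clear winner to carry over. We'll image all six at one exposure, and you can use the brightest.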